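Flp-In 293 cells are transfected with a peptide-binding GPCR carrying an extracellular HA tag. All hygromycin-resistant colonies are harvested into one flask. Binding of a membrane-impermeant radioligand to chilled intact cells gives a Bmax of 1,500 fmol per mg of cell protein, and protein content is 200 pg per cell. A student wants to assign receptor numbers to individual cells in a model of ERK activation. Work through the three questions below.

**Question 1. What do these data establish about individual cells?**

They establish only the mean: M = 0.602 × 1,500 × 200 = 180,600 receptors. Placing every cell near that number assumes that a shared locus and resistance ensure uniform expression. Some receptors behave that way, but others yield pools stretching from no detectable receptor to very high levels. How often this happens, and why, is not established.

**Question 2. How should the student obtain the distribution?**

She should measure it by flow cytometry or imaging, with parental cells defining the positive threshold. In images, nuclei should identify the cells so that none is missed for being dark. Her ligand reaches only the surface, so the matching measurement is anti-HA staining of chilled live cells. A permeabilised sample will show whether dim cells contain internal receptor.

She then removes background, rescales the surface intensities to average 180,600, and samples from them. The simulated population should match the mean, the proportion of negatives and the upper tail. Co-staining phosphorylated ERK lets her compare receptor-positive and receptor-negative cells in the same well. A narrow model is appropriate if the receptor stain forms one tight positive peak.

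**Question 3. What can she do before staining, and how much could it matter?**

She can hold M constant while testing negative fractions f of 0, 0.25 and 0.5 and expresser coefficients of variation c of 0.35 to 1.5. For each trial setting, she draws expressers from a lognormal with mean m = M/(1 − f), σ² = ln(1 + c²) and μ = ln(m) − σ²/2.

With f = 0.5 and c = 0.35, expressers average 361,200 receptors, and the overall coefficient of variation, √[(c² + f)/(1 − f)], is about 1.1. A uniform model would double their number and halve their receptor load. She should also give negatives a small count, since undetected receptors may activate ERK. Any change in her conclusions makes measurement necessary.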